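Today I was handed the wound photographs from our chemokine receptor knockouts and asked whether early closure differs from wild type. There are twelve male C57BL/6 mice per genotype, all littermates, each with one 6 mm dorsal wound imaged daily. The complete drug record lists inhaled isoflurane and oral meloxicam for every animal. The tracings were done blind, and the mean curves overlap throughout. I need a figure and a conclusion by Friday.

Before trusting the overlap, I should ask whether the procedure could have flattened a difference. That can happen when bupivacaine is injected at the wound site, since it may slow the first days of closure and take away the wild type's lead. Labs disagree on that effect, so with such a protocol I would check it against saline in both genotypes.

These mice had only isoflurane and oral meloxicam. With no local anaesthetic, that concern doesn't apply, and I can run the ordinary comparison without extra arms.

I'll divide each area by its day 0 value, average each pair of consecutive daily fractions, and add those averages to get an area under the curve for each mouse. I'll do this for days 0–5 and for the whole course, then estimate knockout minus wild type with a 95% confidence interval.

If the early interval is narrow and includes zero, I'll conclude that we detected no effect on early closure in these C57BL/6 males, and state how large a delay the data exclude. Both drugs go in the methods as usual.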